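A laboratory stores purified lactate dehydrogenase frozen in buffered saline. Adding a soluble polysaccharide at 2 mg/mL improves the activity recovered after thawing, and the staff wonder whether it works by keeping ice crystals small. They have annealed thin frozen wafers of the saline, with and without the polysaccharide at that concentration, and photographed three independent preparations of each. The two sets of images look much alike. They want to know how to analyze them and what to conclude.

Comparing additive in buffer with buffer alone can mislead when the material being preserved contains cells. Cells may change how an additive behaves, so that a compound with no effect by itself slows ice growth in the suspension. In that case, additive plus cells must also be compared with buffer plus cells. Here the stored material is a purified enzyme in solution. There are no cells to account for, and the ordinary two-group splat assay is appropriate.

The full procedure is as follows.

1. Prepare the saline with and without 2 mg/mL polysaccharide. Make at least three independent preparations of each, keeping the salt concentration the same.
2. Drop 6 μL from about 1.5 m onto a slide held at −78 °C. The drop freezes into a thin wafer of fine crystals.
3. Anneal the wafer at −8 °C for 20 minutes, during which large crystals grow at the expense of small ones.
4. Photograph it under polarized light. Average the sizes of the ten largest crystals per field to obtain the mean largest grain size, G, and combine the fields to give one value per preparation.
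5. Calculate G(additive)/G(buffer). For a confidence interval, compare log G between the groups with a two-sample t procedure and transform the limits back. A ratio clearly below one indicates inhibition.
6. Confirm the result with a sandwich assay. Add sucrose to both solutions to 60% by weight, freeze 6 μL rapidly between slides, and image every two minutes for 50 minutes at −8 °C.

If the ratio is close to one, its interval is narrow, and the growth curves agree, report that the polysaccharide showed no detectable inhibition of ice recrystallization at its protective concentration. The laboratory can then reasonably turn to other explanations, such as stabilization of the folded protein.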